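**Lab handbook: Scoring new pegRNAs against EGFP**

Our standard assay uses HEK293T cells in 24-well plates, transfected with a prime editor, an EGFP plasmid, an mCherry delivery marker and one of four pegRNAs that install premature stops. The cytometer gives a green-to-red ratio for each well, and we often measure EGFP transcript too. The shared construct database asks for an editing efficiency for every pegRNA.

1. **Plate three matched conditions in replicate.** Use editor with a non-targeting guide (N), editor with the pegRNA (P), and Cas9 H840A lacking reverse transcriptase with that pegRNA (K). Targeting a nickase can itself dim EGFP, so P against N tends to exaggerate editing.
2. **Give all four pegRNAs their own K wells.** Include any second nicking guide, because the control must reproduce the targeting.
3. **Keep K even when transcript levels match.** The dimming can occur with normal mRNA, and mCherry only corrects for delivery.
4. **Harvest DNA and measure fluorescence at about 48 hours.** Both readouts then describe the same moment.
5. **Enter the efficiency from amplicon deep sequencing.** Divide reads with precisely the intended change by all aligned reads, and log indels separately. This counts edited copies directly.
6. **Cross-check with the green-to-red ratios.** Background is 1 − K/N, and loss associated with editing is roughly 1 − P/K. The latter is unvalidated, so sequencing wins any disagreement.
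7. **Label incomplete runs as protein reduction only.** Without sequencing or K, editing is unmeasured and probably lower.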